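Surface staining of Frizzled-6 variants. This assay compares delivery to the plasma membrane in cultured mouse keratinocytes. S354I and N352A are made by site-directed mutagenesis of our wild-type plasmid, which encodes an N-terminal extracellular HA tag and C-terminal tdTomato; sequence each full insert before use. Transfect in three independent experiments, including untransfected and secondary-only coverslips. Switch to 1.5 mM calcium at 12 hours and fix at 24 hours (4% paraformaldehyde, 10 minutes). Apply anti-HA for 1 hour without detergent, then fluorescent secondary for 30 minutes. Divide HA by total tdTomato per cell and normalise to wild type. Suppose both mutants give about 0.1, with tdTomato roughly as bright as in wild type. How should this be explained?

My first thought is that a low ratio could mean the antibody has nothing to recognise. But both mutants come from the plasmid that stains well, every insert is sequenced, and the substitutions lie hundreds of residues from the tag. HA is a short linear epitope, so two separate distant changes are very unlikely to hide 90% of it. Normal C-terminal tdTomato also shows that the reading frame is translated through.

Next I ask what detergent-free staining assumes. It suits flat, separate cells whose membranes exclude antibody and whose surfaces are all accessible. Keratinocytes in high calcium build junctions that could shield lateral receptor, and paraformaldehyde can make some cells leaky. However, wild type gets the same treatment, so shielding would have to affect the mutants about ten times more, which is implausible after only 12 hours of junction assembly. Leakiness would expose internal HA and raise the mutant signal, so it cannot explain the drop.

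What do the mutations share? N352 and S354 form an N-X-S glycosylation motif, and either substitution destroys it. Losing a glycan could impair folding and export from the endoplasmic reticulum, which would explain their matching behaviour.

I would therefore read this as a real trafficking defect: both mutants are made at roughly normal levels, but only about a tenth as much reaches or remains at the surface. Retention in the endoplasmic reticulum after loss of N352 glycosylation is the likeliest explanation. Colocalisation with a reticulum marker and a glycosidase band shift would test that mechanism, which the ratio alone does not establish.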